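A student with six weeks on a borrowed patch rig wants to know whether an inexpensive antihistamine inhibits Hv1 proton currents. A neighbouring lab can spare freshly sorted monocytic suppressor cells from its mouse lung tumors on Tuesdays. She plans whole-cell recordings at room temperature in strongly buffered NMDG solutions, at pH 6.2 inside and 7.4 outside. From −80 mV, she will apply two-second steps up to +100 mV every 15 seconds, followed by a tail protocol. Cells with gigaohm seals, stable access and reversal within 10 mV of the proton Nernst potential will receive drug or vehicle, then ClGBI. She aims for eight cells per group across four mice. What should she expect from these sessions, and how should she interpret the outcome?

The first thing to settle is whether these particular cells can support the protocol, because measuring reversal needs tails well above leak. General principles do not supply that answer. The few measurements available suggest that tumor monocytic suppressor cells are tiny, around 3 pF, often carry less than 100 pA of proton current, and appear to deteriorate under repeated long depolarizations. Leak drags their apparent reversal towards zero, so her rule would reject real Hv1 currents and could leave her with almost nothing. Checking capacitance, tail amplitude and leak in her first few cells would reveal this.

I would replace the steps and tails with two-second ramps from −60 to +150 mV, 15 seconds apart, and subtract a line fitted below threshold. Identity should rest on reversible suppression by acidifying the bath and on block by ClGBI at the end, with no reversal requirement. She should compare the fraction of current remaining after drug with time-matched vehicle. A consistent reduction supports inhibition, but does not prove direct channel block.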